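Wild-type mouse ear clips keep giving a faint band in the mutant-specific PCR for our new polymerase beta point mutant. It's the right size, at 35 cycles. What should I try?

Most likely the mutant primer is occasionally extending on the wild-type allele, since a single mismatch rarely blocks completely over 35 cycles. Contamination comes next. Run water, a mock extraction, wild-type DNA from outside the colony and a known heterozygote together. A band in either blank means contamination, while clean blanks with a band in the outside DNA point to mispriming. If only your clips show it, suspect carryover on the ear punch.

For mispriming, try these in order:

1. Use hot-start Taq without proofreading, since proofreading enzymes remove the discriminating base.
2. Drop to 28 to 30 cycles with about 10 to 20 ng of DNA, or a tenfold dilution of crude lysate.
3. Run an annealing gradient up to 8 °C above your current setting, and choose the highest temperature that keeps the heterozygote strong.
4. Redesign the primer with the mutation at its 3′ end and a deliberate mismatch one or two bases before it.

For contamination, replace the working reagents, set up away from PCR products, and clean the punch with bleach followed by a rinse between mice.

Include an internal control amplicon so that failed reactions aren't scored as wild type. If the band persists, amplify across the site and use Sanger sequencing, which is worth doing for a new line anyway.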